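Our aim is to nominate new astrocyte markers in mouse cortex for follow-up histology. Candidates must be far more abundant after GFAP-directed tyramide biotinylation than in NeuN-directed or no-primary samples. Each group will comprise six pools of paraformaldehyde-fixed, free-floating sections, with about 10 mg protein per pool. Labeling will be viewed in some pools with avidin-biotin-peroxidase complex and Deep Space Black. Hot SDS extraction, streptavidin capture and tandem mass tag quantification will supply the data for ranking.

We will keep the stained pools in the marker analysis, staining exactly one in each of the three groups. Their protein profiles should resemble those of unstained tissue, and omitting them would leave fewer replicates behind every nomination.

Each pool will be extracted identically and measured in its own randomized channel. That resemblance is only lightly documented, so we will confirm that each stained pool lies within the scatter of its five counterparts. We will then use all agreeing pools to rank proteins by GFAP enrichment over both comparison groups and take the leaders to histology.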